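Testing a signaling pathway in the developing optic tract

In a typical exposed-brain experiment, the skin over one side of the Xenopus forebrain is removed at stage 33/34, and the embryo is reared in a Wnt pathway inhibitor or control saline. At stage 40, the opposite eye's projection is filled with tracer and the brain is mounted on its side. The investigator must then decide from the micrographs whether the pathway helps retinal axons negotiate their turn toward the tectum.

The natural first move is to measure the bend's angle and the position of the leading axons. Both can be normal in a badly affected brain. Guidance failure is often a partial stall, in which many fibers end at the turn and the rest follow the correct route. Its signature is a tract that narrows after turning.

To quantify this, derive landmarks, edge conventions and a search boundary from pilot controls. Without knowing the treatment, measure across the tract at the turn (W1) and at its broadest level beyond (W2). Compute W2/W1 for all adequately filled specimens, including those whose axons enter the tectum. A tract ending at the turn scores zero, while one ending before it is classified separately. Control values lie close to 1, and a substantial stall may halve them.

Interpret a reduction relative to siblings only after examining both widths and confirming that endings cluster at the turn. The ratio does not count stalled axons, can overlook a wholly misdirected tract, and is unsuitable for sparse labeling or branching pathways.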